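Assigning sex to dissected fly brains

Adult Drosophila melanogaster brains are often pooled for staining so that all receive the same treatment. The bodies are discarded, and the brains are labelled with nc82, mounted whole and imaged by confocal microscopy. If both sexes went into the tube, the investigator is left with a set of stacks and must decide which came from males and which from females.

These stacks include the protocerebrum, which reveals sex more reliably than the familiar antennal lobe glomeruli. First inspect the ring around the mushroom body peduncle, the arch above the central complex and the lateral junction where they meet, then the pars intercerebralis region at the dorsal midline. All are larger in males, together by about 40%. They cross traditional compartment boundaries but are plainly visible without registration. Learn them from known-sex brains at matching depths, then test yourself blind on fresh ones. With good staining, expect nearly 100% accuracy.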